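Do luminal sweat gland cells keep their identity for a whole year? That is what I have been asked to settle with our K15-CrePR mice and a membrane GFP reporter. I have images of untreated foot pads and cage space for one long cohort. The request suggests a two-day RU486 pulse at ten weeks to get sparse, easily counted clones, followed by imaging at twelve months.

Sparse labeling won't guarantee me luminal labeling. In adults, even two days of RU486 can mark slow-cycling myoepithelial cells with this driver. Months later, I couldn't tell those survivors from luminal cells that had changed identity. K15 seems more selective while glands are forming, so I should induce then and lengthen the chase.

After finding a suitable pup dose, I will treat daily from postnatal day 5 to day 9. Reports from other labs are mixed, so before committing a year of cage space, I will compare these pups with a small adult-induced group on the same reporter, expecting both layers to label only in the adults.

My baseline will be day 22 confocal stacks stained for K8 and smooth muscle actin. In each mouse, I need the myoepithelial share of labeled coil cells near zero and luminal labeling well above vehicle. Littermates can then reach twelve months without more drug. I will suspect an identity change only if myoepithelial label exceeds what that baseline and separately housed, year-old vehicle controls account for.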